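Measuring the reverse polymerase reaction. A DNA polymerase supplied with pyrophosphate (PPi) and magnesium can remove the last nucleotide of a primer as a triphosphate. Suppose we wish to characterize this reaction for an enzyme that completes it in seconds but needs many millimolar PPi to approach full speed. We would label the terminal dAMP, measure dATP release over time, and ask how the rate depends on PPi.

The order of addition matters most. Mg-PPi is soluble only to about 5 mM, which seems to forbid the necessary concentrations. Nevertheless, exonuclease-deficient T7 DNA polymerase E514Cou with thioredoxin at 4 °C gives a continuous hyperbolic rise to 12 mM PPi when started with 12.5 mM Mg²⁺. A lag before precipitation is the probable explanation. In other systems, begin with this design and test it.

Establish that PPi binding requires metal, then mix PPi with enzyme–DNA in its absence. Start with Mg²⁺ and 20 µM unlabeled dATP, keeping PPi no higher than total Mg²⁺. Quench with 0.3 M EDTA, resolve the products by thin-layer chromatography, and fit single exponentials.

Because loss of free magnesium may mimic saturation, duplicate the highest PPi concentration with 5–10 mM additional Mg²⁺ at matched ionic strength. Observe both mixtures without enzyme at the assay temperature, and accept only times before turbidity appears. Slower reactions must remain below the solubility limit.

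When added magnesium alters the rate, repeat the titration at constant free Mg²⁺. When it does not, use the rates directly and report apparent constants.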